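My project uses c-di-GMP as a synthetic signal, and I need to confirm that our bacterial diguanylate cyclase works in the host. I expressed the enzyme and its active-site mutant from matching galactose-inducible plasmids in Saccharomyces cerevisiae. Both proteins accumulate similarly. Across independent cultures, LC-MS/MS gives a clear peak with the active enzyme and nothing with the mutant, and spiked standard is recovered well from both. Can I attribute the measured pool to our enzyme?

Your host is budding yeast, which has no known native diguanylate cyclases. That makes the mutant a suitable negative control for this question.

Trouble can arise in bacteria whose annotated cyclases have been deleted. They may keep working sources, including pseudogenes with a catalytic domain beyond an early stop, and a dead cyclase can drive their near-wild-type pool below detection. Reports on this are mixed, so anyone using such a host should check its baseline with empty vector. Your yeast has no resident pool for the mutant to conceal.

Go ahead with the ordinary analysis. Confirm the peak's retention time and ion transitions against the standard, convert its area to an amount using your calibration curve, correct for recovery, and normalize to cell number or total protein. Report the mean and spread across cultures.

List the mutant as below the stated detection limit. If you want a fold difference, divide the active value by that limit and present it as a minimum. You can conclude that your enzyme makes the measured c-di-GMP and needs its active site to do so.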